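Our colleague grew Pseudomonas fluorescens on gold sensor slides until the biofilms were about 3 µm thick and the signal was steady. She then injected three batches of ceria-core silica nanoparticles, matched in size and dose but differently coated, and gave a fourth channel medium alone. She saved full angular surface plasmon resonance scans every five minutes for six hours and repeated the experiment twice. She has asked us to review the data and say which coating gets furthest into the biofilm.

Most people would first rank the coatings by the rise in resonance angle. However, biofilm loosening can lower that angle for roughly eight hours whether or not particles penetrate. She should use reflectivity at the dip minimum, R, which rises as particles scatter light near the gold. Fit each dip without rescaling, calculate ΔR = R(t) − R(injection), and subtract the medium control. Rank by the size and speed of sustained rises exceeding replicate variation. The waveguide feature is unreliable because it can vanish. Evidence is limited and restructuring also raises R, so confirm depth confocally.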